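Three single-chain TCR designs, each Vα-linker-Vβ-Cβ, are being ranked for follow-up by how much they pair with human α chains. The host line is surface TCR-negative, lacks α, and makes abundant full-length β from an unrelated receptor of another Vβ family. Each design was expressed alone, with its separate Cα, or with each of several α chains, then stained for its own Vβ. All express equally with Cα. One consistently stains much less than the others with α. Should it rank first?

Surface staining above background arises when the single chain finds a partner. With α added, the amount depends on their tendency to pair and on how much α remains available. If a host makes no β, all of its α is available, and nearly any α produces rescue. Such a screen overstates mispairing and must be repeated with a competing full-length β.

This host already makes abundant β. Each introduced α could form an ordinary receptor, so whatever staining it gave the single chain arose under competition. Because the resident β belongs to another Vβ family, it does not contribute to that stain. No extra β transfection is needed.

The ordinary comparison therefore follows. For each design, subtract its signal alone from its signal with α, and divide by its background-subtracted signal with Cα. Since expression with Cα is equal, the design with the smallest rise has the least pairing. Provided the gap exceeds replicate variation, rank it first and proceed to the usual binding and functional work with Cα in primary T cells.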